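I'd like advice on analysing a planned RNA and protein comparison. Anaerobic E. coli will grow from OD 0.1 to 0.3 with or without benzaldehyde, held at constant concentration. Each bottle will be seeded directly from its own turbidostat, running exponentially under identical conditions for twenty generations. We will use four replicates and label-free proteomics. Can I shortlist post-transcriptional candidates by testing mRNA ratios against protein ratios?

The usual objection is ratio compression from isobaric tags, but you aren't using any. More interesting is the harvest so soon after transfer, since cells can carry an earlier physiological state into a new test.

That misleads only if the earlier state differed. With stationary inocula it can: an untreated overnight accumulates acetaldehyde and may make more detoxification protein than the treated one. Inheriting it probably hides real induction, even with matched media and no classic stationary-phase signature.

Your inocula, however, will have spent twenty generations growing steadily under the test conditions. The third of the biomass that they contribute has the same composition as the rest, so nothing stale can mask a difference.

Go ahead. For each gene, test the difference between the log mRNA and log protein ratios, include the uncertainty in both, and control the false discovery rate. Shortlist well-measured proteins that clearly fall behind their transcripts.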